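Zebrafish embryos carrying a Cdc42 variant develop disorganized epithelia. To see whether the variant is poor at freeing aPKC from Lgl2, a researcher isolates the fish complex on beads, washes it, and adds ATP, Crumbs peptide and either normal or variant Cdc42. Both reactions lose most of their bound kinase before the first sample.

**1. Is the variant's activity normal?**

We cannot tell. The isolated kinase may be empty, allowing ATP to skip the slow ADP exit that Cdc42 and Crumbs apparently promote.

**2. Which change matters most?**

Preincubate the beads with 10 µM ADP and 10 mM MgCl2. Then add activated Cdc42, peptide and 100 µM ATP at 16 °C, and compare early release rates over a 15-minute course.

**3. What needs checking, given that this application is untested?**

Confirm that preloading slows release by ATP alone, and that normal Cdc42 with Crumbs restores it.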